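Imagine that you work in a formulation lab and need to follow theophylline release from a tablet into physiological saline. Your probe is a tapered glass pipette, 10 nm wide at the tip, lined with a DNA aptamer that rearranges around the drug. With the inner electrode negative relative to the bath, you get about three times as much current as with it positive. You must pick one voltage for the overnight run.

Take the smaller current, near +0.5 volts. Why give up the bigger one? Suppose binding shrinks the DNA layer. Crowded charge boosts the big current and trims the small one, while crowded strands are thought to slow ions and trim both. On the big side, those effects roughly cancel, and you could miss the release entirely. On the small side, they add. So calibrate fractional change there, expecting a fall for shrinkage and a rise for swelling. Few aptamers have been examined this way, so sweep your standards through both polarities first.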